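Counting large plasmids with S1 pulsed-field gels

In Lactobacillus salivarius, a pulsed-field gel band at the same position with and without S1 nuclease can conceal a second plasmid. One plasmid enters the gel untreated, while a similarly sized circle stays in the well. S1 opens the circle, which then runs with the visible plasmid, so two are counted as one. Confirming S1 activity or the visible plasmid's linearity does not exclude this.

A band or probe signal in both lanes also does not prove linearity. Some circles band without S1, as in Rhizobiaceae, and a Mycobacterium avium circle can run at the same position in both lanes.

Band counting is appropriate for a minimum count. How often masking occurs, whether it affects other species, and whether different pulse settings resolve it are not established. An untreated lane with no plasmid band avoids this particular ambiguity, although two circles could still overlap after S1.

A workable way to find candidate plasmids is to sequence the genome and investigate unplaced contigs, especially those carrying replication genes. Test suspected circles by PCR outward from the contig ends and sequence the junction. Different assembled lengths do not exclude overlap, because an apparently linear plasmid can assemble about a quarter shorter than its gel estimate. Missing terminal repeats are a possible explanation that has not been shown.

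Design a Southern probe unique to each replicon and exclude cross-hybridization, remembering that one plasmid's replication gene probe can miss unrelated plasmids. Run equally loaded untreated and S1-treated DNA from agarose plugs beside lambda concatemer markers. A brighter or wider band after S1 may reflect overlap or more of the same plasmid leaving the well, and an unchanged band does not exclude overlap.

To check for masking, blot both lanes, including the wells, with each probe. If a signal moves from the well onto another plasmid's band after S1, count both plasmids. If it marks the band in both lanes, count that replicon and leave its topology open. If you cannot blot, treat the band count as a minimum.

To assign topology, choose an enzyme that cuts the plasmid once, well away from any putative ends. Digesting a washed, buffer-equilibrated 2 × 2 mm plug slice overnight with 20 units in 250 μl of buffer is workable. A circle gives one full-length fragment. A linear plasmid gives two shorter ones, though a probe may detect only one.

Give an exact count only when the assembly and blots account for the same replicons. With gels alone, report a band seen in both lanes as "at least one plasmid of approximately X kb, possibly linear; a co-migrating plasmid cannot be excluded."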